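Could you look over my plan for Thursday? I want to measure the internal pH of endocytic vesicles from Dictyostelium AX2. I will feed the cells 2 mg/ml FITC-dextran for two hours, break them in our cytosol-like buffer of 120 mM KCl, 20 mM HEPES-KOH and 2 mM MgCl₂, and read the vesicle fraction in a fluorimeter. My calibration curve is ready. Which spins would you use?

The buffer matters more than the spins. Above roughly 25 mM monovalent ions, these vesicles can clump and lose acidity, probably by trading protons for cations while their pumps are cold and without ATP. Later ATP may not repair this.

1. Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Bring it to pH 7.3 with Tris, since KOH adds potassium. Use it throughout.
2. Chill the cells in five volumes for five minutes, then pass them twice through a 5 µm polycarbonate filter.
3. At 4 °C, clear at 1,000×g for five minutes, then 2,000×g and 4,000×g for ten minutes each. Pellet at 20,000×g for ten minutes.
4. Resuspend in buffer containing 1 mM ATP and 10 mg/ml BSA, and read promptly. Expect a pH in the low sixes, rising toward the buffer's with 2 µM nigericin.

Laboratories differ on the salt effect, so process some cells in your original buffer and compare pH and clumping.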